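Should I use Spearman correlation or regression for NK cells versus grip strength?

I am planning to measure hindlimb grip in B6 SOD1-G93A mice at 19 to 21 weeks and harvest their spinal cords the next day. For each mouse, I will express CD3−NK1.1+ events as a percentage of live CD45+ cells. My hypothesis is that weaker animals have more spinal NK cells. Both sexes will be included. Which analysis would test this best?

Your predictor rests on NK1.1 with no myeloid exclusion, and that matters more than the choice of test. Symptomatic SOD1-G93A cord contains NK1.1-stained microglia and other myeloid cells at higher frequency than wildtype, under at least one staining scheme. If that staining tracks severity, you could get a convincing correlation without any change in NK cells.

Agreement between labs is incomplete, so examine your own gate. Add CX3CR1, F4/80 and either NKp46 or CD49b. In strong mice, weak mice and some wildtype littermates, see how many gated events are CD45-intermediate CX3CR1+ or CD45-high F4/80+. Remove any that are, then require the second NK marker on what is left. Don't substitute a CD11b-negative gate, as you would lose the mature NK cells you want to study.

Your denominator also includes microglia, so use counting beads to obtain cells per cord alongside the percentage.

Regression suits this design because it can adjust for sex and age. Fit grip strength against the confirmed NK frequency with those covariates, then repeat the fit with absolute counts.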